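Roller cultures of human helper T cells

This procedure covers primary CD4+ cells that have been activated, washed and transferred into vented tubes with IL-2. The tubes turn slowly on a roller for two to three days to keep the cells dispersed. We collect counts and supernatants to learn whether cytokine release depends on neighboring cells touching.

1. Keep identically filled, same-donor tubes stationary at the same angle. Gentle motion can lower surface CD25 and ICAM-1 despite previous activation and IL-2.
2. Measure both markers' intensities on live singlets at setup, 48 hours and harvest, because normal growth can conceal dimming.
3. Calculate log2(rolled/stationary) per donor, expecting negative values. Check this locally, since labs' findings conflict and rollers may behave differently.
4. If the markers decline, attribute cytokine differences jointly to motion, contact and activation. Block LFA-1 in stationary cultures to test contact without rolling.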